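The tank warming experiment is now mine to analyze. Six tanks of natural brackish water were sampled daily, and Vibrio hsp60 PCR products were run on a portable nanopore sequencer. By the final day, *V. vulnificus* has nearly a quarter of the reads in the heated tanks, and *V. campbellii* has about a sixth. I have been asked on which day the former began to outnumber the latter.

Perhaps it never did. Nanopore reads inherit the PCR's preferences, and hsp60 tends to inflate *V. vulnificus* and *V. cholerae*, around twofold at such shares. Their second chromosomal copy and primer affinity are both possible causes. Support comes from few conditions, so I need to check our protocol. I'll process equal counted numbers of our main species, from extraction onward, to get e = read share / cell share. Then I'll convert daily read shares using p_i = (r_i/e_i) / Σ(r_j/e_j). Once that also recovers uneven mixtures, I can look for a crossover.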